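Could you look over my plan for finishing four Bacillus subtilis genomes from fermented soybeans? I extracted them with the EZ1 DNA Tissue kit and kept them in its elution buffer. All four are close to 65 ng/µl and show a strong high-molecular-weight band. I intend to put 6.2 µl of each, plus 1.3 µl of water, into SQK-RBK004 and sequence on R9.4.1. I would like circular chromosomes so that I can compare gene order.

A quick calculation of 6.2 µl gets the DNA mass right but the buffer load wrong. EZ1 eluate is reported to inhibit this preparation above 2 µl per reaction, and you would be adding about three times that. Sodium azide is the suspected culprit, and neither your gel nor your concentration reading would reveal it.

1. Combine 2 µl of each extract with 5.5 µl of nuclease-free water.
2. Barcode the resulting 130 ng directly. About 125 ng can deliver a closed chromosome, so missing 400 ng is the smaller risk.
3. Leave out any extra cleanup, even if A260/230 is low, because the buffer itself depresses that ratio.
4. Collect at least 50× per isolate and assemble with Flye. Try a second assembler if a chromosome stays open, as closure also depends on its repeats.

If reads are scarce, consider buffer carryover before increasing the input. Neither the threshold nor its cause is firmly established, but you can check by barcoding one extract at 1, 2 and 6 µl beside a bead-cleaned aliquot.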